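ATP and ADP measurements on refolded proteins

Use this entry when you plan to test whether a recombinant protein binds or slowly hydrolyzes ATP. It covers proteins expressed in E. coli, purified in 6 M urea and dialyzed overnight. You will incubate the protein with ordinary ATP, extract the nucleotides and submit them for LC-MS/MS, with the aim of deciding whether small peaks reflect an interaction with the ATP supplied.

Each peak sums all of that nucleotide reaching the detector, whether it came from your reaction, the protein stock, the extraction or an earlier injection. Refolded Synechocystis PspA can give ATP and ADP traces when none was supplied. This need not hold for every protein or batch, so check yours.

1. Set aside extra protein and keep it away from ATP. This is the essential control, because an ATP-only tube says nothing about the protein stock.
2. Extract two amounts of it in replicate, plus buffer alone, using fresh reagents. Two amounts let you see whether signal follows protein.
3. Run a clean solvent blank, then these extracts, before any standard or treated sample. This order keeps concentrated nucleotide from carrying into them.
4. Spike the extracts at trace level and reinject. If you cannot see the spike, increase sensitivity and repeat, since an empty trace would otherwise mean little.
5. If the blanks contain nucleotide, find and remove the contamination, then redo the check. Assay contamination must be eliminated before you interpret small peaks.
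6. If signal is above the blanks and climbs with protein, measure every batch from now on. The nucleotide is in the preparation, though this check cannot tell you its origin. If the unspiked extracts are empty, use that batch without correction.
7. In the main experiment, include ATP alone to measure spontaneous hydrolysis, and incubate and extract protein without ATP exactly like the treated protein. Scatter buffer blanks through both the extraction and the injection queue, because the earlier run cannot reveal spillover from treated samples.
8. When the preparation's content is large enough to matter, try subtraction first. Express each nucleotide per mole of protein and take the same batch's untreated value from its treated value. Exchange with nucleotide already bound is invisible in this difference, so record it as net gain.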